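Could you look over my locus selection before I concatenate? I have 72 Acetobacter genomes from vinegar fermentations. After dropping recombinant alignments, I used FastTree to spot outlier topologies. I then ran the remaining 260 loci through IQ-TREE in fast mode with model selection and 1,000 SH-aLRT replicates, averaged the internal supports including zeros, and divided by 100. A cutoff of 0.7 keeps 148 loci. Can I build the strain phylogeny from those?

Yes, go ahead. Trouble arises when a cutoff meant for IQ-TREE is applied to FastTree's much higher supports, which can let nearly every locus through. You used FastTree only to screen topologies, and your scores came from IQ-TREE, so 0.7 needs no recalibration. Concatenate the 148 loci and run IQ-TREE with model selection and several independent searches. Compare the result with the tree from all 260, and report the program, models and cutoff, along with the 57% of loci you retained.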